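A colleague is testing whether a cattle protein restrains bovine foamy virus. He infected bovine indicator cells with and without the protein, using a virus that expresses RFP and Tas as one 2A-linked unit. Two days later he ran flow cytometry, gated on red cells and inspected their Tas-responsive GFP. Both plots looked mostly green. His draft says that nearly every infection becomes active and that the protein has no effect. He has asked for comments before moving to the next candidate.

Neither conclusion follows from these plots. This RFP appears only where Tas is already being made, so the gate excludes silent and defective infections, which may be the large majority. An inhibitor could remove most active infections and leave the remainder just as green. The work should proceed as follows.

1. Compare RFP titers in the existing samples. With a Tas-linked marker, inhibition shows up as fewer red cells. Label these as titers of active infection, since they may undercount infected cells roughly tenfold.

2. Most importantly, repeat with a constitutively driven RFP, which can reveal infections lacking Tas activity. Plan on only about a tenth of red cells turning green, even without the protein.

3. Run a low-multiplicity pilot to measure the red fraction f and its green share p in each condition. The starting estimate has thin support and needs checking in bovine cells.

4. Collect N = k/(f × p) cells for k double-positives. With f = 0.02 and p = 0.1, obtaining 200 takes 100,000 cells. The relative standard error, sqrt((1 − p)/k), is then about 7%. A condition with p = 0.01 at the same f needs a million cells.

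5. Report titer and share together. With the constitutive marker, inhibition of the internal promoter should mainly lower the share.

6. Test the indicator by delivering linked RFP and Tas from a constitutive promoter in an unrelated vector. Most red cells should turn green, although this may supply more Tas than infection does.

7. Separate reduced expression from reduced integration by counting drug-resistant colonies from a single-cycle vector with a constitutive resistance gene. Include an integrase inhibitor control.

8. Exclude secondary spread by confirming that adding that inhibitor at 24 hours leaves the 48-hour result unchanged.

Finally, reserve the word latent for cells shown to reactivate. Defective genomes or effects of the inserted cassette could also explain red-only cells.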